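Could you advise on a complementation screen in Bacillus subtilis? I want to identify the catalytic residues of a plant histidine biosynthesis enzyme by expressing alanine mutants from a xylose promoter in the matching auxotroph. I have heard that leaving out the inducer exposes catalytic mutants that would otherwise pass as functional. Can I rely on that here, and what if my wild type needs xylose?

It works for the esterase BioV in E. coli ΔbioH, where the catalytic serine mutant looks functional when induced and fails uninduced. Carrying that over to your enzyme is an extrapolation, and requires a wild type that complements without xylose.

Streak everything, including empty vector, on histidine-free plates with and without xylose, and on a histidine-supplemented plate. Should the wild type need xylose, try the smallest sufficient dose, which may or may not expose weak mutants. Otherwise, score the xylose-free plate and keep every xylose-dependent mutant as a catalytic candidate.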